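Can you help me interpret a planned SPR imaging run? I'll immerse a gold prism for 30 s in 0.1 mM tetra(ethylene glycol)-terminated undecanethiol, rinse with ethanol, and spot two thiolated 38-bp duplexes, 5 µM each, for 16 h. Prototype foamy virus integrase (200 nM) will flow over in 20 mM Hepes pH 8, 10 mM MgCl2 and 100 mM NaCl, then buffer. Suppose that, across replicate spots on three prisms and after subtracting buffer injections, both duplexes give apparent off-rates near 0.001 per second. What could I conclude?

The first thing I would weigh is whether integrase could stick to gold left exposed by such a short immersion, since subtracting buffer injections would not remove that signal. Thiol adsorption is fast, though. At 0.1 mM, diffusion can deliver roughly a monolayer's worth in 30 seconds, and the slower stage is mostly final packing and ordering. You should get a substantial, disordered ethylene glycol layer that resists protein while still admitting thiolated DNA. To account for your decay, adsorbed protein would have to supply much of the signal and also leave over minutes, whereas protein on bare gold tends to stay. I would expect a minor background, which you can check and subtract using the areas between spots in the same images.

The other issue is what sets the decay. Integrase oligomerises and binds DNA without much sequence preference, so a departing molecule can rebind or remain held by a neighbouring duplex. This could make surface release appreciably slower than release from a single site, and could compress differences between sequences. It limits a molecular interpretation, but an apparent off-rate allows for it. A faster flow or competitor DNA in the wash would show how much rebinding contributes. You also need to follow dissociation for roughly 15 to 30 minutes, because five minutes gives only about a 26% fall.

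With the expected low signal between spots, you could conclude that integrase forms long-lived complexes with both immobilised duplexes, with an apparent lifetime of about 1,000 seconds and a half-life of about 12 minutes in this buffer. The assay would show no evident difference in their dissociation. That would not establish equal affinities, since association rates could differ, nor would it demonstrate sequence-specific binding or assembly of an active intasome.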